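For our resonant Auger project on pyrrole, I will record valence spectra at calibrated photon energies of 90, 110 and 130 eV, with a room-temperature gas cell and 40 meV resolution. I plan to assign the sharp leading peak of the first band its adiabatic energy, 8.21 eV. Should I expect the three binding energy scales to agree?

Reusing one marker under several excitation conditions works only while it remains identifiable. On a core resonance, nuclear motion can redistribute vibrational intensity until another peak is mistaken for the origin. Binding energies then come out low, and the least distorted band makes a better reference.

For that to happen, the photons must create a core-excited state. Pyrrole's lowest core resonances lie around 285 eV, far above your energies, so these are direct spectra in which the origin remains a sound reference.

Expect agreement within your fitting precision. Place the origin at kinetic energies of 81.79, 101.79 and 121.79 eV respectively, and shift the rest of each spectrum with it.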